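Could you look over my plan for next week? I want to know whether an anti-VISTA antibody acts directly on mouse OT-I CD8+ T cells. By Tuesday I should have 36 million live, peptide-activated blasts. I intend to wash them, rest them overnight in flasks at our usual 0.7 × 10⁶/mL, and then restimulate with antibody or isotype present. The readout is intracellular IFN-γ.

Change the overnight rest first. Activated mouse CD8+ cells can carry VISTA, but they lose it from the surface within a day when seeded below about 3 × 10⁶/mL. Kept dense, they hold it for at least three days. Your flasks could leave the antibody nothing to bind.

On Tuesday, divide your live count by 3 × 10⁶ to get the largest allowable volume in mL. For 36 million cells, that is 12 mL. Distribute this into 96-well plates, starting with 200 µL per well. Watch viability, and if the medium yellows, replace part of it without raising the volume. Restimulate both arms at that same density, since loss can begin within hours.

Set aside untreated wells to stain for VISTA against an isotype control before the rest, at 24 hours and at harvest. Treated wells can mislead because your antibody may block the stain. Unchanged IFN-γ is only interpretable if the target was present.

The cutoff comes from one laboratory, so try spare cells at 0.5, 1, 2, 3 and 5 × 10⁶/mL beforehand.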